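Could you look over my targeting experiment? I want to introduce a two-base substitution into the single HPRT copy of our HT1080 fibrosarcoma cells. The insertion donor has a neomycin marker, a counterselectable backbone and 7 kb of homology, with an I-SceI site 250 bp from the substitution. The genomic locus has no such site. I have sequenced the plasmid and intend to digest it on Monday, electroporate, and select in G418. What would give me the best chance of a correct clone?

Linearizing first is customary because free ends promote integration, but in these cells it can leave you with about a third as many colonies and possibly no targeted ones. Have the cells cut the donor instead.

1. Move the I-SceI site about 1 kb from your substitution, keeping homology on both sides. At 250 bp, expect most targeted clones to lose the edit.
2. Electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL.
3. Pilot this beside pre-cut donor and uncut donor without nuclease, matching total DNA with empty vector. The evidence is narrow, and carrier DNA may explain part of the benefit.
4. Select at several densities, and plate about 500 unselected cells per condition. Integration frequency is resistant colonies divided by the product of cells plated and plating efficiency.
5. Scale to thousands of colonies, since only around one per thousand may be targeted.
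6. Confirm both junctions, loss of the unmodified PCR product, and the edit. Counterselect to resolve the duplication, then sequence again.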